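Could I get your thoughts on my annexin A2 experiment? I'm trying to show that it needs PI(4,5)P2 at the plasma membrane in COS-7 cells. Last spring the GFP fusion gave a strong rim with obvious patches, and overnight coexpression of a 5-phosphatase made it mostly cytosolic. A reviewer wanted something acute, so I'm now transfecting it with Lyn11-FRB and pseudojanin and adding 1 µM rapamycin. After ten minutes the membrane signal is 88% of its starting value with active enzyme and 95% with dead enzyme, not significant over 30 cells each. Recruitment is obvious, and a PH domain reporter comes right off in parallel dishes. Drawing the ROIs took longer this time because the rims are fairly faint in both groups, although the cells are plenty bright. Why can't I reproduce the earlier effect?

My best bet is that little annexin is on the membrane before you add rapamycin, and I'd first suspect Lyn11-FRB. The anchor can itself reduce a peripheral protein's membrane localization, though whether it does so for annexin needs checking. Both groups contain it, and normalizing to the starting value hides the loss. With faint rims in bright cells, your ROIs probably contain mostly cytosolic GFP, so even complete release would barely register. Faint rims with dead enzyme argue against leaky phosphatase activity, and your PH control shows only that depletion works.

First, transfect annexin alone under last spring's conditions, alongside annexin plus anchor and the triple transfection. Match expression, total DNA and timing. Compare rim-to-cytosol ratios without normalizing to baseline, using free GFP as the floor, and look for the patches. Then work through these possibilities.

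1. If adding just the anchor weakens the rim, try less anchor or a different membrane tether. Confirm that the rim recovers and rapamycin still releases the PH reporter. If only the triple transfection fails, reduce pseudojanin.

2. Expression may be too high. Excess annexin can swamp the rim and outstrip its partner S100A10. If dimmer cells look better, use three to five times less annexin DNA.

3. The conditions may have changed. Annexin A2 binding depends on calcium, so image at 37°C in buffer containing 1 to 2 mM calcium, and match the earlier confluence, serum and expression time. If last spring's cells were fixed, loss of cytosolic protein could have accentuated the rim.

4. The plasmid or cells may differ. If the old conditions also fail, sequence the prep, confirm the tag position and thaw an earlier passage.

Once the rims return, repeat the experiment, selecting cells by a preset baseline rim-to-cytosol ratio. Draw ROIs from a far-red membrane stain and follow that ratio in each cell across at least three independent transfections. Keep the PH reporter in parallel dishes, since it could displace annexin. Avoid boosting the rim with ionomycin, which itself depletes PI(4,5)P2.

If a strong rim survives depletion, the difference may be real. Phosphatidylserine and cholesterol could retain bound annexin, or the overnight effect could be indirect. Before softening the claim, I'd extend the recording to 30 minutes and repeat the overnight experiment without the anchor, comparing active enzyme, dead enzyme and annexin alone.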